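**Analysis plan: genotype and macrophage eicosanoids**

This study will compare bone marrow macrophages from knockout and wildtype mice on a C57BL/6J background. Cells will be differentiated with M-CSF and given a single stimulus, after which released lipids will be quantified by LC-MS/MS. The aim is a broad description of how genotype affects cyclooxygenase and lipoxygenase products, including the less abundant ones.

The customary 15-minute challenge with 2.5 µM A23187 yields substantially less total product in these cells than 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium, making weak signals harder to compare. Since published rankings conflict, cells from at least three same-sex wildtype mice will first receive each stimulus for each duration, with matched controls and cell-free blanks. Ionophore will be adopted if its highest blank-subtracted yield reaches the medium's highest and viability is preserved. Failing that, genotypes will be compared after 3 hours in conditioned medium.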